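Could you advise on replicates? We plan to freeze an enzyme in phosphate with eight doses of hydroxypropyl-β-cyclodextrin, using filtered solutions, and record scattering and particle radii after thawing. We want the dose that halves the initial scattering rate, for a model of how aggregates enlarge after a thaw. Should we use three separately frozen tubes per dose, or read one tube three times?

Dust is the usual worry with scattering, but your filtration deals with that. Your design does resemble those in which an easy signal substitutes for a more demanding outcome, and so exaggerates success. After freezing, a flat trace can conceal almost complete precipitation, because existing aggregates have merely stopped growing. A claim of protection therefore needs the sedimented fraction.

That error requires a leap from growth to recovery, however, and your model concerns growth itself. Scattering kinetics suits that question.

Use three separately frozen tubes, since each has only one initial rate. Keep the delay after thawing constant, include additive-free tubes to obtain v₀, and fit v/v₀ = 1/[1 + (L/L₅₀)^h], where L is dose and h is steepness. L₅₀ is the value you want.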